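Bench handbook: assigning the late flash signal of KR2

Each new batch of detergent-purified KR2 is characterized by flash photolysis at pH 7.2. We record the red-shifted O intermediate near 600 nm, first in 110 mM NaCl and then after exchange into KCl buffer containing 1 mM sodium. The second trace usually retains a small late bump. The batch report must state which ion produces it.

1. Prepare 110 mM NaCl, 1 mM NaCl plus 109 mM KCl, and 1 mM NaCl plus 109 mM N-methyl-D-glucamine (NMG) chloride, all at pH 7.2. KR2 pumps potassium weakly, so KCl cannot serve as a blank. Bulky NMG is not transported.
2. Record with equal protein and flash energy, then subtract the NMG amplitude from the KCl amplitude. Assign the excess to potassium, because residual sodium and ionic strength match. At this pH, 1 mM sodium alone gives barely any O.
3. Titrate potassium against NMG at fixed sodium. A potassium signal should grow as you do so.
4. Confirm transport by whole-cell voltage clamp, varying the pipette solution, because the pump draws from the cytoplasm.
5. Never report proton pumping because O is missing. Its amplitude can change with pH while transport hardly changes. Test protons by measuring current at intracellular pH 6 to 9 with low sodium.

Findings differ between laboratories, so complete these checks on your own preparation before signing the report.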